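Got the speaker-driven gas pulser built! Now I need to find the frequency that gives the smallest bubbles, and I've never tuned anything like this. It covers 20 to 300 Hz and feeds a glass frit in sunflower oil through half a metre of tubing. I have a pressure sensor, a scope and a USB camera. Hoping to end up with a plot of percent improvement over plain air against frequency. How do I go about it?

Record all your plain air baselines first, starting with a clean, dry frit. Pulses that reverse the flow may draw oil into the pores, leaving later steady bubbles smaller and understating your improvement. This can last half an hour, or possibly until the frit is cleaned and dried. Let sizes settle, then spread baselines over a sweep's duration to gauge drift.

Use a flat-sided tank, diffuse backlighting, an exposure of 1 ms or less, and a ruler in the bubble plane. Measure a few hundred bubbles per setting in ImageJ. Keep gas flow low and constant, hold the oil temperature steady, and let bubbles clear between runs.

Next, with the sensor teed in just before the frit, step through in 10 Hz increments at fixed, modest speaker voltage. Your tubing could resonate near 170 Hz, though the speaker chamber and frit may shift that considerably.

Pulse for ten minutes to settle, then film every 20 Hz in shuffled order, adding 5 Hz steps around pressure peaks and promising results, since the strongest pulse may not give the smallest bubbles.

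Plot 100 × (1 − pulsed diameter / steady diameter), using Sauter mean diameters (sum of cubes divided by sum of squares) and your original baseline. Repeat the best three frequencies three times to see whether the winner beats the scatter. Finish with plain air to check for carryover, keeping that out of the baseline. If the plot is flat, shorten and stiffen the tubing, and check that a small bleed equalises mean pressure across the speaker cone.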